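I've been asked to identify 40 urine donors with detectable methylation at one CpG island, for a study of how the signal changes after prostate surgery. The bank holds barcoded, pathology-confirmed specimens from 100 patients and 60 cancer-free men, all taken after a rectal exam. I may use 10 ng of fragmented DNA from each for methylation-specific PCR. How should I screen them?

Wrong diagnoses are the usual fear with banked material, but pathology has confirmed these.

What concerns me more is sorting people on a few target molecules. At such numbers, chance helps decide which targets enter a reaction, so tests aimed at different pieces can select different people. My island's regions will be broken apart and its strands separated by bisulfite. With one assay I could wrongly decide that the bank has too few donors.

Even after an exam, two urine assays on one island often find substantially different patients, probably through that chance. I'll therefore run two short amplicons, on different regions and strands, and accept either. If they find 30 and 25 patients, independence gives 30 + 25 − 7.5 = 47.5. Allowing 0.7 of the increase over 30 predicts about 42. That allowance is uncertain, so I won't promise 40 before a pilot. I'll also forecast and measure combined positives in the cancer-free men, since spurious signals will accumulate and could enroll the wrong donors.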